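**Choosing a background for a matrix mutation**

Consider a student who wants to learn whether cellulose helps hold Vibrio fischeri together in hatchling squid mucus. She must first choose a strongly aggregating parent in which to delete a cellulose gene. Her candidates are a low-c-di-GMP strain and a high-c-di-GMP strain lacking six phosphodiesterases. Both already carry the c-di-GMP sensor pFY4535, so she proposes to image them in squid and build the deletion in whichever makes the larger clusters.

The choice of parent is only as good as the size comparison behind it. In squid, the high strain carrying pFY4535 appears as small, diffuse groups, even though the sensor performs well in culture. With constitutive GFP, it makes larger aggregates than the low strain. The proposed screen could therefore discard the better parent. It would also spoil the later experiment, since a deletion cannot readily be shown to loosen groups that are already diffuse.

The student should prepare each candidate with only a constitutive label, for example GFP on pVSV102, and give equal doses to separate groups of hatchlings. At 3 hours she should count aggregates and measure their areas, retaining animals with none as zero counts.

If she wants to confirm the candidates' c-di-GMP ranking, the sensor will provide it in resuspended cultures. She should assign no host value to the high strain, whose abnormal groups may not reflect normal aggregates.

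Of these two candidates, she should build the deletion in the high strain and compare parent and mutant using GFP alone.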